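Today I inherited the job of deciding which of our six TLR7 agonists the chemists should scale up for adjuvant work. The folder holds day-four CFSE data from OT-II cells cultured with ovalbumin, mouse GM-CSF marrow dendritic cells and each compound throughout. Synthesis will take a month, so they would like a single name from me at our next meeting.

I can't name one yet, because these compounds can suppress division through both nitric oxide and prostaglandin E2. Blocking nitric oxide alone would recover little. I'll rerun with solvent, 40 μM L-NMMA, 10 μM indomethacin and both, dividing by antigen alone within each arm. Even the rescued winner could disappoint in mice, so I'll also favour low nitrite, low prostaglandin E2 and mild suppression without inhibitors. That criterion has little evidence behind it, so I want day-eleven expansion in immunised mice before we scale up.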